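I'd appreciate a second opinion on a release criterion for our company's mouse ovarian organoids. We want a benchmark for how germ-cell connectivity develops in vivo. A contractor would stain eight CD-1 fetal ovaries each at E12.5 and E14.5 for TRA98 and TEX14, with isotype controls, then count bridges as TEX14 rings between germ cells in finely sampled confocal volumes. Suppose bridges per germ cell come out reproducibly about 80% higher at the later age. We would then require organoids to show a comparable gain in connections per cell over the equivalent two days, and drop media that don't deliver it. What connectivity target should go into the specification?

I first want to check whether an 80% gain in connections per cell is geometrically plausible. Germ-cell bridges arise through incomplete cytokinesis, so each division adds one cell and one bridge. A cyst of n cells is a tree with n minus one bridges. Bridges per cell therefore equal 0.5 for pairs, 0.75 for four cells and 0.875 for eight, and never reach one. Fragmentation lowers the ratio. Counting each bridge for both partners doubles these values without altering the percentage change.

An 80% rise thus requires a starting value below about 0.56, equivalent to clusters averaging little more than two cells. By E12.5, germ cells have already been dividing into cysts for about two days. Fragmentation and single cells could pull the average down, but even a baseline of 0.5 would require clusters averaging ten cells by E14.5. That is possible, though demanding. From a baseline of four cells, the greatest possible gain is a third.

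So what else could increase the count? Fine confocal sampling makes missed optical sections a small concern, and eight ovaries per age should handle ordinary variation. Isotype controls address nonspecific staining, but cannot show that each ring is an open connection or that every connection bears a visible ring. Young bridges may be too small or faint to score, while TEX14 structures may persist after a connection closes. Either effect could be reproducible and depend on age, especially across the transition from mitosis to meiosis.

I think the 80% probably includes a substantial change in ring detectability or persistence, although I cannot tell which. I would put no required connectivity gain into the specification yet, and would drop no media on this basis. The eventual target should be the age-matched in vivo distribution of connected cyst sizes, established by an independent measure of shared cytoplasm, such as photoactivated protein spread, applied identically to ovaries and organoids.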